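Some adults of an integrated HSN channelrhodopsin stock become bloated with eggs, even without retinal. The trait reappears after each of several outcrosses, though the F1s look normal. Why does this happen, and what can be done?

The likeliest cause is homozygosity for the transgene itself. The HSN channelrhodopsin integrant wzIs30 disrupts HSN development in some homozygotes, while heterozygotes have normal HSNs and still respond to light. That would explain your normal F1s and the return of bloating after each outcross. Since it occurs without retinal, channel activation is unlikely to be responsible.

The mechanism is uncertain. Two copies of a large array may impair HSN through excess channelrhodopsin or promoter copies, or integration may have disrupted a gene or left nearby mutations. An unlinked mutation is less likely after several outcrosses.

I'd sort it out this way:

1. Outcross once more, single about 40 F2s, and score bloating about 36 hours after L4. Determine transgene genotype from their progeny. Bloating confined to homozygotes indicates linkage or dosage, whereas bloated noncarriers indicate a separable mutation you can select against.
2. Examine HSN in homozygotes and heterozygotes. Missing or misplaced cells, or abnormal axons, point to a neuronal defect, though they don't distinguish toxicity from a mutation.
3. Put adults in about 5 mg/ml serotonin in M9 for an hour, alongside wild type. Laying suggests working muscles and an HSN problem, while failure suggests a muscle or vulval defect.
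4. Compare an independent integrant with similar expression, if available. If it is healthy, blame your insertion site or its neighbors. If it also bloats, suspect the construct.

The simplest fix is to assay heterozygotes. Mate transgene-homozygous males to otherwise identical hermaphrodites lacking the transgene, and pick fluorescent L4 hermaphrodites, which must be cross progeny. Cross afresh for each experiment, since selfing regenerates homozygotes. For mutants, both parents must be homozygous for the mutation. Check HSN morphology in every genotype, because damage can mimic a signaling defect, and matched controls won't cancel it if the mutant is more susceptible.

If heterozygotes are abnormal or respond poorly, try another integrant, or a new line made with less DNA or as a single copy, checking that it still responds to light. Further outcrossing helps only if the mutation can recombine away, so it won't cure a disrupted gene or toxicity.

If you must use homozygotes, test staged young adults against retinal-free siblings and count their retained eggs, since egg load affects how many are released. Avoid simply discarding bloated animals, which could bias comparisons with mutants that retain eggs themselves.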